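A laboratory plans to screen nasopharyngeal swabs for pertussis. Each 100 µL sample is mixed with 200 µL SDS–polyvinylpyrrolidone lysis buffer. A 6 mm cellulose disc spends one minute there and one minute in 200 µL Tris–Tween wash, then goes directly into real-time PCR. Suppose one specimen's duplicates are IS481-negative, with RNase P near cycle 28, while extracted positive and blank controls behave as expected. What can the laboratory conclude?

RNase P near cycle 28 shows that the swab collected human material, that DNA reached the reaction on the disc, and that carried-over SDS or other inhibitors did not seriously impair amplification. The positive control shows that extraction and IS481 detection worked, while the blank gives no sign of contamination.

Could bacterial DNA have leached away in the wash? That might matter after hours of soaking, but this disc is washed for only one minute, and cellulose releases DNA much more slowly than it sheds small inhibitors. Substantial loss would also affect the human DNA and the extracted positive control, both of which amplified satisfactorily.

IS481 is present in many copies per Bordetella pertussis genome, making it a sensitive screening target, and both replicates agree. As with any pertussis PCR, the clinician should interpret the result alongside the duration of illness and any antibiotic treatment. The laboratory can report a valid negative result: **B. pertussis DNA was not detected in this specimen.**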